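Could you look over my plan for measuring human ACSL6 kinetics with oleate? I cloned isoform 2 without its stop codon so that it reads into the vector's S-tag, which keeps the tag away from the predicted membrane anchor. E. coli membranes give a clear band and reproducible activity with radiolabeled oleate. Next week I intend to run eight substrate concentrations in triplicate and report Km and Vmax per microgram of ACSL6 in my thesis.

Running those curves now could give you a precise Vmax that is roughly tenfold too low. A short C-terminal tag can depress ACSL6 activity per enzyme that far relative to an N-terminal tag. The small C-terminal domain has to close onto the main domain for catalysis, and extra residues probably get in its way. The remaining activity can still be linear and saturable, so replicates will not expose the loss.

1. Reclone before anything else. Encode the start codon, His6, a short linker and full-length ACSL6, with a stop immediately after the final native residue. Keep the anchor region, since deleting it can itself change the kinetics.
2. Prepare untagged and empty-vector controls, and keep your S-tagged construct for comparison. Grow all four separately, because C-terminally tagged ACSL6 can suppress active enzyme in the same cell, probably through mixed dimers.
3. Quantify every preparation with the same anti-ACSL6 antibody. Add the bands near 70 and 140 kDa, as dimers survive mild SDS treatment.
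4. Use about 0.1 mM Triton X-100. At 1 mM, expect to lose about half the activity. Titrate ATP within 1–20 mM, since much higher levels can inhibit.
5. Run your oleate series with less than 20% conversion. Calculate (sample rate − empty-vector rate) / ACSL6 amount, and fit Km and Vmax for each construct.
6. Compare the His-tagged and untagged parameters. If they agree, carry on with the His-tagged enzyme. Otherwise, put the untagged values in your thesis.

The tenfold estimate rests on thin evidence that does not separate Vmax from Km effects, and other labs' results are mixed. Let your own comparison establish the penalty, and do not apply a fixed correction. Check the constructs behind any published values you cite as well, because two C-terminally tagged enzymes can agree while both are impaired.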